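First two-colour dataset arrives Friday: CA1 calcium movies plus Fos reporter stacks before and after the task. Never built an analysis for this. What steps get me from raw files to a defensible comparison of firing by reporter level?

Start by backing up the raw files and taking one mouse all the way through. Use Suite2p for motion correction and segmentation, assuming two-photon data, and add anatomical detection with Cellpose so that quiet cells count. Inspect for axial drift, subtract neuropil (0.7 is the usual starting coefficient), then calculate ΔF/F and detect events, choosing a threshold at which negative-going events are under 5% of positive ones.

Next, register both reporter stacks to the movie's mean image using the calcium channel, and check matches by eye. Measure each cell's reporter intensity, correcting for background, bleed-through and depth. Fix your exclusions before looking at activity by reporter level.

For the main test, model integrated ΔF/F per second against post-task reporter intensity as a continuous variable, adjusting for pre-task intensity and baseline indicator brightness. Report event rate, amplitude and duration separately, since counts alone miss lengthened transients. Use a mixed model with intercepts and slopes varying by mouse, or simply show each mouse's slope if you have only a few. Analyse running and rest separately, and check that the result survives different event thresholds and neuropil coefficients.

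Report it as calcium activity, since single spikes are often missed and Fos-induced CA1 cells can give less signal per spike in slices. If that holds in vivo, equal signals suggest more or differently patterned firing in Fos-high cells, and smaller signals are ambiguous. Before claiming firing rates, calibrate your indicator against evoked spikes in patched Fos-high and Fos-low neighbours.

Before Friday, ask for frame rate, laser and detector settings, behavioural timestamps and stack times. Fos reporters generally take an hour or more to rise, so an early stack can miss induction.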